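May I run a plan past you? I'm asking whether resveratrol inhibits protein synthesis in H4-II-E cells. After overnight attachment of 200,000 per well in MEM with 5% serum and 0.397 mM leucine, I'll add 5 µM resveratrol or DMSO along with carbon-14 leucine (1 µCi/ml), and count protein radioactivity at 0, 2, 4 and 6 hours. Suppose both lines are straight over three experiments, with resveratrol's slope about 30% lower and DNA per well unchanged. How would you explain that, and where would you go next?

Let's start with what sets the slope: the rate of protein synthesis multiplied by the specific activity of the leucine being charged onto tRNA. Unchanged DNA tells us we have comparable cell numbers, so we need to ask whether resveratrol could have changed that specific activity.

Suppose it slows leucine transport. At 0.397 mM outside, leucine exchanges across the membrane within minutes, much faster than protein synthesis consumes it. Slower equilibration would give us a short lag followed by a parallel line. To lower the slope for six hours, unlabelled leucine from protein breakdown would have to make up a persistently larger share of the precursor pool. If the medium normally supplies roughly 80% of that pool, we would need it to fall to 56%, which takes about a threefold cut in influx relative to recycling. Straight lines alone don't exclude that, but it is a lot to ask of 5 µM resveratrol competing with abundant leucine.

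We might also wonder whether new protein is being degraded faster. Losing an extra 30% would require a large change in turnover, and progressive loss would tend to bend the treated line downwards. We see a constant slope, so that is also an unlikely explanation.

So we should read this as resveratrol inhibiting protein synthesis by about 30%, starting early and persisting over six hours. Next we would run a dose response and use polysome profiles to locate the block: fewer polysomes with more monosomes would point to initiation, while retained polysomes with slower run-off would point to elongation. Alongside that, we would blot for phosphorylation of AMPK, S6K1, 4E-BP1, eIF2α and eEF2 during the first hour or two, then perturb whichever pathway responds to see whether synthesis recovers. A short puromycin pulse would add confirmation that doesn't rely on labelled leucine.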